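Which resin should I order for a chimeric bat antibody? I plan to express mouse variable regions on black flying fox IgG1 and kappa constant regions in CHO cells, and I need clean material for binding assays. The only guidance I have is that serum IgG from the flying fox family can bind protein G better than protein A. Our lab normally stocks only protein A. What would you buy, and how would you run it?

Most people would order protein G on the strength of the serum behaviour, but your usual resin will do the job. This recombinant IgG1 purifies on both, with similar gel and size-exclusion profiles, and the protein A product binds antigen at least as well in ELISA. If other subclasses are behind the serum preference, it says little about your construct. If IgG1 itself leans towards protein G, it still binds protein A well enough to come off clean.

Load clarified supernatant and save the flow-through, since matching quality does not guarantee matching yield. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, checking that pH with a meter because acetate buffers poorly there, and neutralise promptly. Look for reduced chains near 50 and 25 kDa and a size-exclusion peak where human IgG1 runs.

With a different subclass or species, you would compare recovery on small columns of each resin. For this antibody, use the protein A you already have.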